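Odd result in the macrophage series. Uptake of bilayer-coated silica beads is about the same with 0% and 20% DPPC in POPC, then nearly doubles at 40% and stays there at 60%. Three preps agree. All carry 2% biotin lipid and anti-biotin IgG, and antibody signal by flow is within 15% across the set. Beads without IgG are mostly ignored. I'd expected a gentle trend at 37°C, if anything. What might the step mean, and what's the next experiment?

My best bet is that you've crossed a phase boundary, with DPPC-rich gel domains crowding the IgG or restricting its movement. Either could improve Fc receptor signalling without changing total antibody. Bare 40% DPPC should be fluid at 37°C, but binding protein to anchor lipids may induce gel nanodomains several degrees above the melting range. Neutravidin appears to do this in DMPC/DPPC, though your IgG and lipids need checking. Actual temperature matters, and domains formed during room-temperature coating might leave persistent antibody clusters.

The other main candidate is incomplete coating. DPPC-rich vesicles fuse poorly unless warm, leaving adsorbed vesicles or bare patches holding immobile IgG. Your no-IgG control wouldn't exclude that.

Next, prepare 0, 20, 30, 40 and 60% DPPC beads, extruding and coating at 50 to 55°C. Cool to 37°C and split them, keeping half warm throughout antibody binding and washing, and handling half as usual. Compare uptake alongside your original preparation, measuring the medium temperature and distinguishing bound from internalized beads with a secondary antibody before permeabilization.

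Image labelled IgG and a lipid dye at 37°C, and bleach part of each bead, using matching planar bilayers if they're too small. Compare IgG diffusion coefficients with 0% DPPC, because a membrane with nanodomains can look uniform and recover fully, just slightly more slowly. If hot coating removes the step, suspect coverage. If staying warm shifts it, thermal history matters. If it persists and coincides with clustering or slower recovery, phase behaviour is likely. To check, image planar 40% bilayers by AFM at 37°C before and after adding IgG. Gel domains should melt reversibly on warming and be absent from IgG-coated POPC. Pure DPPC beads then make a useful comparison, since high uptake with uniform, immobile IgG would favour mobility over clustering.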